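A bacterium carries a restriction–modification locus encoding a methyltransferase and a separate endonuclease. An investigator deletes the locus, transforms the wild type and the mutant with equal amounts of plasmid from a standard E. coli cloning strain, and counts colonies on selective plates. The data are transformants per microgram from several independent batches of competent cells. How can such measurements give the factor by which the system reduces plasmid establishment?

A colony appears only when a plasmid enters, survives every barrier and replicates. Let R be the system's fold restriction, and let A be the efficiency allowed by everything else. The wild type yields A/R.

Deleting the locus removes R, but it also removes methylation, which can regulate genes. If this derepresses a methylation-dependent nuclease that restricts the E. coli plasmid Q-fold, the mutant yields A/Q, other things being equal. Therefore:

whole-locus mutant / wild type = (A/Q)/(A/R) = R/Q.

A ratio of one shows only that R and Q are similar, and both could be large. Normal growth and a clean genome sequence cannot establish that Q is one, because derepression needs no mutation and the mutant's chromosome lacks the targeted mark. How often Q matters is unknown, so separate the terms experimentally.

1. Inactivate only the endonuclease. This is the essential step, because methylation persists and the efficiency becomes A.
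2. Prepare the same plasmid from E. coli, the wild type and the whole-locus mutant. Transform all three recipients with each preparation.
3. For plasmid with unprotected sites, calculate R = endonuclease-only efficiency / wild-type efficiency. Compute the interval on logs and convert it back. Wild-type-derived plasmid is protected and should give about one.
4. Compare sources within the whole-locus mutant. Its own plasmid escapes Q, so a strong advantage over wild-type-derived plasmid suggests a second barrier. Loss of that advantage after passage through E. coli points to modification rather than plasmid mutation.
5. Express the methyltransferase alone in that mutant while growing competent cells. Relative to empty vector, repression predicts better transformation with methylated plasmid and no change with its own.
6. If these tests are positive, search transcriptomes from those growth conditions for upregulated nucleases. Deleting the candidate should erase the source effect. A promoter reporter with and without the methylation site tests direct repression.

Only an R tightly around one supports little restriction. If both mutants behave alike across sources, the original comparison was adequate.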